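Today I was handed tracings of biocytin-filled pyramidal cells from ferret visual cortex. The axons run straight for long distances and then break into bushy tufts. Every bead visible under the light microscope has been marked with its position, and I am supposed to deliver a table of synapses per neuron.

A bead gets marked wherever the filled axon widens, whether it holds vesicles or just mitochondria. In cat V1, almost all tuft beads are synaptic, but only about half of those on connecting stretches are, so a plain total could mislead me. I will tally the two regions separately and provisionally calculate tuft beads plus 0.55 times connecting beads. Those cat factors may not hold for ferret or biocytin. I need serial electron microscopy of beads from both regions, so I can replace each factor with synapses found per bead examined.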